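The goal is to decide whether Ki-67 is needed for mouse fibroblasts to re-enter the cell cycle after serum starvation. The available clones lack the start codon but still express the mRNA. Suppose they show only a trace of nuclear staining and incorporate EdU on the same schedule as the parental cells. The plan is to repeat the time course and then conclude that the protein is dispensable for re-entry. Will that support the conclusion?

Most people would first repeat the assay in more clones and subtract the trace staining as background. Neither step shows that the cells lack Ki-67. Start-codon mutants of mouse fibroblasts can make a little protein from their surviving transcript, and every similar clone could do so. That amount might suffice for re-entry. Finding no peptides by discovery mass spectrometry would not exclude it.

The fix is to run the functional assay in an independent null. Remove the whole coding region, for example by cutting at the start codon and just past the stop codon. Check the locus, because an intended deletion can prove to be a rearrangement, and confirm that the transcript and protein are gone. Look at overexposed images of the cells that normally stain most brightly.

Stain parental, start-codon and null cells together with an antibody against a downstream epitope, taking background from the null alone. Then repeat the EdU time course in all three.

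Call Ki-67 dispensable for re-entry only if the verified null re-enters normally. Without it, conclude that re-entry tolerates strong depletion.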